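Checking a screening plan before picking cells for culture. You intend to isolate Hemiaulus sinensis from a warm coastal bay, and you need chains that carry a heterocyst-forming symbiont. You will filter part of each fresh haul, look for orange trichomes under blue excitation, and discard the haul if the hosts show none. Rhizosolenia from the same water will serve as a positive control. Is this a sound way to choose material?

The plan risks discarding good hauls. In bloom-forming Hemiaulus, the symbiont can fluoresce red and be invisible on filters, even when nearly all hosts carry it. That rests on informal observations of North Pacific H. hauckii at 480 nm, so it is only a possibility for your species. Orange symbionts in Rhizosolenia cannot rule it out.

Keep the filter screen, but whenever hosts look empty, put some live cells on glass. Crush them slightly and tease the contents apart, since intact cells can conceal the symbiont. Look for trichomes with heterocysts of any colour, using transmitted light and fluorescence optics that pass red.

Before relying on the screen, split a fresh sample. Score about 30–50 cells from several chains in each of three ways: on the filter, intact on glass and crushed. Try green excitation on the filter if available.

If crushing reveals nothing extra, use the filters. If it reveals missed symbionts, judge each haul by crushing a subsample, and pick undamaged chains from the remainder.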